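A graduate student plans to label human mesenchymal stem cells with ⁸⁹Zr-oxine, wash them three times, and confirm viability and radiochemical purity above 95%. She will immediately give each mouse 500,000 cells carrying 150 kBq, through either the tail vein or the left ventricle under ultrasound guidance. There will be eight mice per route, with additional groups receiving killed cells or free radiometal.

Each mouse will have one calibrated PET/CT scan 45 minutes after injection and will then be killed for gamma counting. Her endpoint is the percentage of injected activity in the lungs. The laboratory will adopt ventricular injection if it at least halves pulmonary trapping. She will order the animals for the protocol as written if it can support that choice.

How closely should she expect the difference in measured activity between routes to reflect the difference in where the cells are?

PET and gamma counting both locate zirconium, so the issue is how much zirconium can part company with the cells in 45 minutes. We can compare that with the effect she is seeking. Mesenchymal stem cells are roughly 15 to 25 micrometres across, much wider than lung capillaries, so we expect most of a tail vein dose to lodge there. If that share is 70%, halving it means a gap of 35 percentage points.

Unbound label starts below 5% of the dose. Leakage from labelled cells can become substantial over days, but should add only several percent this early. Suppose, generously, that 15% is free and all remains in the blood. With about a tenth of the blood in the lungs, it would contribute 1.5 points. Leakage would also lower the signal from trapped cells, but by a similar proportion for both routes. True values of 70% and 20% would then read as about 61% and 18.5%, barely changing the ratio. Her free radiometal group will show whether unbound label unexpectedly favours the lungs.

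Could dying cells mislead her? Each carries 0.3 Bq, which amounts to about 800 decays in 45 minutes. That might affect later growth, but is unlikely to destroy cells before the scan. There is also little time for macrophages to carry debris elsewhere, and the killed cells give her a comparison for that pattern. Physical decay is under 1%, given a half-life of 78 hours.

The images will be somewhat blurred, with signal from the heart and liver spilling into the lungs, but counting the excised organs removes that problem. A misplaced ventricular injection would matter more, although ultrasound guidance makes it unlikely and the scan should reveal it. Cells that pass through the body and return to the lungs are truly trapped there, so they belong in her endpoint.

She can be fairly confident that the activity difference will track the difference in cell location to within several percentage points. Eight mice per route should resolve a clear reduction, although a result very near one half would remain a close call. The protocol supports her choice about early pulmonary trapping, and she should order the animals as planned.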